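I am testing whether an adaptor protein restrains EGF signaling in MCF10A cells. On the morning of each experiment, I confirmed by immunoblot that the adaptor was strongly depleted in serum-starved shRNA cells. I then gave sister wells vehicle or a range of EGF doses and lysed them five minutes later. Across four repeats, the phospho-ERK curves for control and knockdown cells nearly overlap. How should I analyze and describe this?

You can use an ordinary dose-response comparison. Validation in resting cells becomes doubtful when a stimulus acts for hours, long enough for a silenced transcript to recover and potentially replenish the protein. Your cells were lysed after five minutes, far too soon to rebuild a depleted protein pool. The morning's blot therefore describes the cells you assayed.

1. Confirm that the bands lie within the detector's linear range, and divide phospho-ERK by total ERK in each lane.
2. Scale each blot to a common sample so that repeats are comparable.
3. Fit a curve for each line in each repeat, estimating the maximum response and log EC50.
4. Compare those estimates between lines, paired by repeat, and give confidence intervals. Look closely at the lower doses, since a plateau can conceal greater sensitivity.

If the intervals exclude a meaningful shift, state that adaptor depletion did not appreciably alter ERK phosphorylation five minutes after EGF. Keep the claim to that early response, since you have not tested signal duration or compensation by related adaptors.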